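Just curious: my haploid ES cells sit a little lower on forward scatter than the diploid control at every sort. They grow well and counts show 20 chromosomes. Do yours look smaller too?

Haploid ES cells are normally smaller than diploid ones, so slightly lower forward scatter is just what you'd expect. Cell size scales with DNA content, and halving the volume reduces the diameter by only about a fifth, which is why the shift is modest. With good growth and 20 chromosomes, there's nothing to fix.

The size difference can be useful at the sorter:

- Keep your initial scatter gate generous at the low end, because one drawn around the diploid control can clip the smallest G1 haploids. A viability dye helps separate them from dying cells.
- You can enrich for haploids on low forward and side scatter alone if you want to spare them Hoechst and UV. The populations overlap, so check a stained aliquot afterwards.
- When purity matters, use Hoechst and collect the 1C peak, since the 2C peak contains both G2/M haploids and G1 diploids.

Carry on sorting every four to six passages or so, and freeze a few vials once the cells have recovered from a good sort. If the scatter starts creeping up towards the control, check DNA content, as that is often an early hint of diploidization.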